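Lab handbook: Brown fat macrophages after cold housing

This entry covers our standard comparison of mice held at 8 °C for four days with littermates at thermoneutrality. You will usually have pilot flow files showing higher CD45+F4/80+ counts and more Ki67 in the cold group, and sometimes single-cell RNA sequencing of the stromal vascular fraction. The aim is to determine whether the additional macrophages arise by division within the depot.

1. Divide the F4/80+ population before interpreting Ki67. This step matters most, because monocyte-derived dendritic cells express F4/80 and can make up around half of the depot's dendritic cells after cold. Gate out eosinophils and monocytes, take CD64+MerTK+ cells as macrophages, and find CD11c+MHCII+ dendritic cells in what remains. Use CD11b and CD209a for the monocyte-derived subset. Never rely on MHCII alone, since resident macrophages also carry it.

2. Inspect any sequencing data for an independent view of identity. Overlay Adgre1, which encodes F4/80, with Birc5, Top2a and Mki67. Distinguish monocyte-derived dendritic cells (Cd209a, Itgam), type 1 dendritic cells (high Irf8), resident macrophages (Folr2, Mrc1) and lipid-handling macrophages (Trem2, Gpnmb). Expect cycling mainly in the dendritic clusters.

3. Tabulate counts per depot and cycling fractions for each subset and condition, because one population can accumulate while another divides.

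4. Apportion the signal, because a minority can dominate it. With w as share of the gate and p as cycling fraction, the pooled value is P = Σ(w × p), and a subset contributes w × p / P. Hypothetically, 25% dendritic cells cycling at 30% and 75% macrophages cycling at 2% give 9%, five-sixths of it dendritic.

5. Back-gate cycling events onto the identity markers. Isotype controls cannot substitute, as the F4/80 binding is specific. Nor can monocyte fate mapping, which labels both cell types.

6. Confirm with a two-hour EdU pulse on day three or four to capture current DNA synthesis. Accept macrophage proliferation only if the increase survives removal of dendritic cells. Do not skip this, since the dendritic attribution lacks direct flow confirmation, macrophage recruitment is inferred, and some macrophages may divide.

7. Describe pilot counts and Ki67 as belonging to "F4/80+ myeloid cells", and name dendritic cells as likely contributors. Those files cannot explain macrophage expansion.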